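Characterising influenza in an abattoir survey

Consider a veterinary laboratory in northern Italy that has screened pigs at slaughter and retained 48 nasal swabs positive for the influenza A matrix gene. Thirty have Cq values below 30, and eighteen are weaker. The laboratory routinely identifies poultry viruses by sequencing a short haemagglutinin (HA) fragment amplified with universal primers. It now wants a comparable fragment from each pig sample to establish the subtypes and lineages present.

Build a primer pair for each locally circulating swine lineage and use the pairs together in one tube. The word "universal" reflects the viruses on which an assay was validated. When these were chiefly avian, only a small minority of European pig swabs may yield sequence. Abundant template and a short target offer no guarantee, because a primer mismatched near its 3′ end extends poorly. Adding degeneracy to a single pair also dilutes the variants that fit.

Design therefore matters most. Prepare separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences. Within each, place a pair around the cleavage site to give approximately 180–230 bases. Keep degenerate positions few and 3′ matches close, relocating any primer that suits its lineage poorly.

Next, assemble a one-step RT-PCR containing every primer at 0.2 µM. Reverse transcription takes 30 minutes at 48°C, followed by 2 minutes at 94°C. Amplification uses 45 cycles of 30 seconds at 94°C, 30 seconds at 55°C and 40 seconds at 68°C, with a final 2 minutes at 68°C. Enzyme-specific steps should follow the kit. Purify the product from a gel, sequence it and compare it with references for each lineage.

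For planning, allow about nine successes in ten below Cq 30 and one in six above, giving around 30 sequences here. These figures are provisional, and the benefit of primer fit has not been separated from that of cycling conditions. Check them in a pilot representing every lineage. A strong sample that amplifies another segment but not HA calls for a review of the primers.

Where lineage names suffice, lineage-specific multiplex RT-qPCR is the more sensitive first test, with sequencing for dropouts and a confirmatory subset. Fine clades require longer sequences, while other regions, hosts and years require new alignments.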